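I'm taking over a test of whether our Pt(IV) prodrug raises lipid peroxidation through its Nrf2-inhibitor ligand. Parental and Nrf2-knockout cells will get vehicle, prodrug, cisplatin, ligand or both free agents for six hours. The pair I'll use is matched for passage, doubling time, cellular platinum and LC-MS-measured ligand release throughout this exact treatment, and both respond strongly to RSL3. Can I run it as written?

A saturated signal in the knockout is the first thing anyone would raise, but the RSL3 response shows there's room.

This does resemble a risky design, in which deleting a target also cuts off the drug's activation. Pt(IV) requires reduction, and cells lacking Nrf2 may manage that slowly, exaggerating target dependence. Experience differs across labs, so it has to be checked directly, and glutathione is no guide because protein cysteines can do the work.

For that to mislead me, though, the knockout must take up or release less drug. This pair matches on both, at my dose and over my six hours, so the check is already satisfied.

I'll run it unchanged and report baselines alongside fold changes. If the prodrug response disappears in the knockout, I'll take that as support for Nrf2 dependence.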